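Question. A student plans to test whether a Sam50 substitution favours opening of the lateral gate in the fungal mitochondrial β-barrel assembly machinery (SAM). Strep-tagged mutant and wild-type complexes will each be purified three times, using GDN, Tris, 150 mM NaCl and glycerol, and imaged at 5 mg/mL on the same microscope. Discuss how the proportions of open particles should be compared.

Model answer. The comparison assumes that each particle adopts its conformation independently, although all have been released from a membrane into a common solution. Extracted complexes can associate through surfaces that the bilayer kept apart. When the contact involves a moving part, a count of conformations becomes partly a count of associations.

In this buffer SAM can form inverted dimers, joined by barrel edge strands and open at the gates. Retaining them would raise the open fraction, so a mutant that merely paired more readily would appear to open more readily. Replication would reproduce the error. Excluding dimers would waste particles, perhaps unequally between the samples.

The preparation must therefore change before any statistics are useful. Including 200 mM arginine during solubilization, washing and affinity elution shifts SAM toward single complexes, probably because it weakens nonspecific interactions. The student should treat both genotypes this way, checking the pH, and then run size exclusion without arginine in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Blue-native PAGE of the concentrated samples, beside untreated controls, should reveal whether the mutant responds as well as the wild type. Because conversion is incomplete, residual dimers should be counted separately. The open fraction is then calculated among single complexes only, and compared with each preparation as one replicate.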